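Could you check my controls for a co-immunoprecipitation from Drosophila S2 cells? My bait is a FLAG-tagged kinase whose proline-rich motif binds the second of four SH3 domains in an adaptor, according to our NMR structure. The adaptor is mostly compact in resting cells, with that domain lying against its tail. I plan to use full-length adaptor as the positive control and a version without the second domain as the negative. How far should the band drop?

A pulldown band reflects all the exposed sites together, each contributing roughly its accessible fraction divided by its dissociation constant, below saturation. Your band could therefore rise. Removing the second domain may release the tail and uncover other SH3 domains, while your closed positive control binds poorly. Make the negative control by deleting the kinase's motif, and test it against both adaptors, normalising to captured bait over at least three experiments. If the domain deletion gains binding, test the other domains individually before doubting your structure. The size of any gain cannot be predicted.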